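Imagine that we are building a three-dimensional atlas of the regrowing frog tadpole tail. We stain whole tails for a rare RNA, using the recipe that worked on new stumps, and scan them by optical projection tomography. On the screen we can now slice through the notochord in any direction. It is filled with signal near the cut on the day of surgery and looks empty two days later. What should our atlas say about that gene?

It should say nothing yet. The scanner sees dye, and once skin seals the notochord, our reagents struggle to get inside. So tune the staining on healed tails, the hardest ones to penetrate. Give them fifteen minutes of proteinase K, ten minutes per wash in PBS with 0.2% Tween, and about twenty-four hours in BM Purple with levamisole, watching the sense controls for background. Those times are only lightly tested, and darkness still won't measure abundance. Before recording a loss, cut real sections and hybridize those.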